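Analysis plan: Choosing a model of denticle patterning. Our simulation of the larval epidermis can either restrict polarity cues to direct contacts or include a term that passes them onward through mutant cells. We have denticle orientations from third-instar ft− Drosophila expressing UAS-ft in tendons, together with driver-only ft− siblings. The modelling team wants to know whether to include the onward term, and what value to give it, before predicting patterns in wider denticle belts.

**Rationale.** The onward term depends on the response two cells from the source. Fitting it to the existing comparison would treat every distant change as signalling, although distant rows can shift even where Ds–Ft bridges cannot form. That error would carry into every prediction.

**Additional crosses.** Before fitting, we will drive the same UAS-ft construct in ds− larvae, which lack its binding partner. We will also raise driver-only ds− larvae. This second baseline is essential because ds− and ft− patterns differ, particularly in rows 2–4. Backgrounds will be matched, and these crosses will precede any wild-type control.

**Distances.** Rows 1, 2, 4 and 5 contact tendons. Rows 0 and 6 lie two cells away and will inform the onward term. Row 3 sits between sources and will be omitted. Outlines will be inspected for tendon gaps and irregular rows.

**Scoring.** Coded specimens will be scored per row and larva as (anterior − posterior)/(all denticles, sideways included). Variance among an initial five or more larvae per genotype will set the sample needed to detect the smallest effect that matters to the model.

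**Quantity to be fitted.** For each row, we will compute the following, with a confidence interval across larvae:

S = (ft− with UAS-ft − ft− baseline) − (ds− with UAS-ft − ds− baseline).

**Checks.** Adjacent rows in the ds− control must show no clear repolarisation. We will also compare row 0 with row 1, and row 6 with row 5. Outer changes unrelated to the inner row will count against relay.

**Decision.** We will include the term only if distant S clearly departs from zero in the direction expected for Ft, away from the source, and the intervening row responds too. Its value will be fitted to S. Otherwise, we will use the contact-only model and rerun predictions with the largest relay the interval allows.

**Limits.** The subtraction assumes similar nonspecific effects in both mutants. Predictions will not cover first instars or the adult abdomen.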